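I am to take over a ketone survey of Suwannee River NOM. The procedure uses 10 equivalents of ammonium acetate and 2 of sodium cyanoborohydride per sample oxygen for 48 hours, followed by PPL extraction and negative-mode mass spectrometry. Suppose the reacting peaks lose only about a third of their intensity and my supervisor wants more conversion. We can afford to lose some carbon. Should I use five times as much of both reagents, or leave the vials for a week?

Leftover precursor makes more reagent look like the quick answer. With this material and workup, though, going from 10/2 to 50/10 lowers the nitrogen-containing signal and can roughly halve it. Extracted nitrogen falls too, although less. I cannot say whether less amine forms or less is recovered and detected, but either way I would have a weaker spectrum that looked like a call for even more reagent.

Time is the better choice. Running for 168 hours at room temperature favors conversion at some cost in carbon recovery, which we can accept. I should also keep my supervisor's expectations modest. Even then, reacting peaks shrink on average by about half at best, and what remains may include ketone-free isomers as well as unreacted ketones.

If we switch to a different isolate, I will check once at 2/0.4, 10/2 and 50/10, with reagent-free controls and a pair topped up just before workup, since that material might really need more. Here I will keep 10/2, leave the vials for a week and report the ketone estimates as lower bounds.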